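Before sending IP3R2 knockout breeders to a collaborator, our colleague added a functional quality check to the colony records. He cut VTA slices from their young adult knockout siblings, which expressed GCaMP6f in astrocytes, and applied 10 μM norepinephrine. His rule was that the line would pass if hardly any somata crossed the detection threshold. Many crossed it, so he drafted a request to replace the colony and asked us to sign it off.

The request should wait, because a true knockout could fail this test. Although the deletion largely silences astrocyte somata elsewhere, VTA cells can go on releasing stored calcium, probably through other IP3 receptors. Most may register as responders. What distinguishes them is a low, lasting elevation, roughly a third as high as the oscillations in wild types.

He should settle the colony's identity by genotyping. If he also wants a functional check in the VTA, it needs these steps.

1. Establish a reference in age-matched wild types. This concentration can activate practically every soma, but other preparations show little even at several times the dose, and the disagreement between labs is unresolved. If the reference fails, test hippocampal astrocytes before drawing anything from the mutants.
2. Find SR101-positive, expressing cell bodies at 820 nm, so that calcium activity does not bias the choice.
3. Switch to 920 nm and collect three baselines, followed by three minutes of norepinephrine in TTX.
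4. Normalize as (F − F0)/F0, taking F0 only from before the drug. A moving estimate could subtract the very plateau he needs to see.
5. Examine one minute from the point at which the field average climbs two standard deviations above baseline. Use four standard deviations to identify responding somata.
6. Judge the line by peak height, integrated area and waveform relative to the reference. Do not count individual peaks, which merge in knockouts.

An area around half the wild-type value would be compatible with a sound colony. It should not become a pass mark, since the supporting evidence is narrow and may not carry over to our ages or solutions. He should determine the ratio on our rig using animals of confirmed genotype. Threshold crossings alone give us no reason to replace the mice.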